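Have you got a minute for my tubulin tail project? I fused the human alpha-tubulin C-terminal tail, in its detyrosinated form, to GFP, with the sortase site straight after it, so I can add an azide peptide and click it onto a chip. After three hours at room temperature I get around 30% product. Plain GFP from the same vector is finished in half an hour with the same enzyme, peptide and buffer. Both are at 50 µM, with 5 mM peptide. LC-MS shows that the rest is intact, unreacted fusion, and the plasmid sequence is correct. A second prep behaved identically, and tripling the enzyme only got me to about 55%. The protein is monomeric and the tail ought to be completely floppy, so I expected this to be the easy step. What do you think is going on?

My best bet is the tail's charge. You've put a glutamate-rich stretch right before the sortase site, which can slow ligation however floppy it is, possibly by hindering the motif's leucine from entering the enzyme's hydrophobic pocket. Intact starting material and improvement with more enzyme point to slow recognition, while your hundredfold peptide excess makes an equilibrium limit unlikely.

The lasting fix is probably a neutral glycine and serine spacer of about ten residues before the site, which could bring you close to plain GFP's speed and also helps if access is the problem. If you want minimal added sequence, even one glycine may give nearly full conversion, but allow about four hours at room temperature. Check the new junction with an LC-MS time course using your azide peptide.

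Meanwhile, I'd run a one-hour screen, with plain GFP alongside in each condition:

- To test charge, compare 150, 500 and 1,000 mM NaCl. A selective gain for the fusion supports electrostatics, either at the enzyme or through the tail folding back onto GFP. Use the best condition preparatively.
- If your sortase needs calcium and you use under 1 mM, try 10 mM. At the usual 5 to 10 mM, 50 µM tail can't meaningfully deplete it.

For material now, use the tripled enzyme for six to eight hours or an evolved variant, watching for hydrolysis by LC-MS. Partial conversion may suffice, since only the azide product will click, provided you remove the free peptide thoroughly.

Before recloning, consider whether your binders need the free C-terminus. Proteins and antibodies that recognize detyrosination generally do, so for those, put the azide on GFP's N-terminus and leave the tail last.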